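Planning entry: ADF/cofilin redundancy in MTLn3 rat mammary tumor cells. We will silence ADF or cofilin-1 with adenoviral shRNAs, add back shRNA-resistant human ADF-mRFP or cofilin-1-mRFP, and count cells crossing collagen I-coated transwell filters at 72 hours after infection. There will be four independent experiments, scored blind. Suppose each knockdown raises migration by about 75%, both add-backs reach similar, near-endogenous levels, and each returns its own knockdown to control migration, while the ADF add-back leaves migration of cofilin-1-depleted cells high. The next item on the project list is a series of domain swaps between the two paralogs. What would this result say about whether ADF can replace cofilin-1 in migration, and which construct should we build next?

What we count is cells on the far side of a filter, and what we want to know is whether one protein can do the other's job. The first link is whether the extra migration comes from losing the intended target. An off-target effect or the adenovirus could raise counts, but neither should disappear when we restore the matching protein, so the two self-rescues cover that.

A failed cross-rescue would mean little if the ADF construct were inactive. Nothing so far establishes that it is fully active. Correcting ADF depletion shows that the fusion does enough when cofilin-1 is still there to share the work. Standing in for cofilin-1 may take faster severing, or access to partners that a bulky mRFP obstructs, and equal protein levels guarantee neither.

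So would our counts look any different if native ADF could substitute and the tag took away just that capacity? Both self-rescues would still succeed, and the cross-rescue would still fail. Every ADF molecule we add carries mRFP, so neither replication nor blind scoring can separate the paralog from its tag. Swaps would not settle it either, since a chimera might regain rescue simply by tolerating the fusion better. Which explanation holds can only be learned by taking the tag off.

We could say only that tagged ADF did not replace cofilin-1, with a real risk that this understates what ADF can do. Let's hold the swaps and build shRNA-resistant ADF without a tag, then compare it with ADF-mRFP in cofilin-1-depleted cells, blotting both so that dose isn't mistaken for a tag effect.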